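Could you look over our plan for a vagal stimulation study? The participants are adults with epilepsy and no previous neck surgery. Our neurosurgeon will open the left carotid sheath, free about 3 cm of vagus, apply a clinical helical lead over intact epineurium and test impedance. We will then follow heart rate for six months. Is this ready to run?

You will be wrapping an electrode around a bundle without looking inside it. Current reaches whatever is enclosed, so this misleads when a second nerve clings to the target or shares its covering.

That happens in rhesus macaques, whose sympathetic trunk usually runs beside the cervical vagus and sometimes merges with it. A cuff can take in both and speed the heart, so surgeons must separate them first, even if that means opening the epineurium.

Your participants, however, are human. Their sympathetic trunk normally lies behind the carotid sheath, apart from the nerve being freed, and the standard operation was designed for this anatomy. Go ahead as written. Preserve the epineurium, seat the contacts and anchor, and run the usual lead test before closing.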